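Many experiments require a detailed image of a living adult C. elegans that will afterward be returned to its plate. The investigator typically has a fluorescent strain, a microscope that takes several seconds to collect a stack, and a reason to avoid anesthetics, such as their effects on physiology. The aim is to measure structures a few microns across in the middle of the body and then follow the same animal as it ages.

An adult is held by gel resistance and friction against glass acting together. Although 30% w/v Pluronic F127 stops larvae, adults crawl through it at roughly 120 µm per five seconds. Light compression with 40 µm spacers leaves about a fifth of that motion. Reaching 1–2 µm requires flattening the body to half its diameter or a little less.

For adults 60–80 µm wide, mix 30 µm polystyrene beads into the solution at 4°C. Place the worms in 10 µL of buffer on a slide, and apply the suspension around them and to a coverslip. Within two minutes, press the coverslip down onto a single layer of beads, then let the gel set at room temperature. Much smaller beads are dangerous, as a 15 µm gap ruptures adults.

Animals tolerate ten minutes well and are released by dissolving the gel in buffer. The nose is never restrained. Experience varies among laboratories, so verify stillness with a short time-lapse and compare recovered animals with unmounted ones.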